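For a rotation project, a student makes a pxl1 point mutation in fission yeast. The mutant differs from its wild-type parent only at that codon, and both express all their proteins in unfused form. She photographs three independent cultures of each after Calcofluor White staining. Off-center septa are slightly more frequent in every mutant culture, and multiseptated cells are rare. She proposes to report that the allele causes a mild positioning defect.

**Question 1. When can a mild pxl1 phenotype be misleading, and is this such a case?**

It can mislead when the cells carry GFP-Bgs1. That fusion partially relieves ring sliding and septation defects in pxl1Δ, and reportedly benefits an rng2 mutant too. Because normal cells have no positioning defect to relieve, the difference between strains shrinks. This student's strains contain no fusion proteins, however, and she sees their septa with a dye applied after growth. No tag is present to rescue anything, so her direct comparison is the right one and needs no additional tagged strains.

**Question 2. How should she quantify her photographs?**

She should code the files to hide the genotypes and select cells whose tips are both in focus. In each cell with one septum, she measures the length L and the distance d from the septum to the closer tip. The percent offset is 100 × (L/2 − d)/L. For example, a 14 µm cell with a septum 5 µm from one end has an offset of about 14%.

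She then plots the distribution for each strain and finds the fraction above 10% in each culture. She also records singly septated and multiseptated cells as separate fractions of all cells. For each frequency, the effect size is mutant minus parent, with a confidence interval based on the independent cultures.

**Question 3. What may she write if the difference is small and the interval is narrow and excludes zero?**

She may write what she proposed: this substitution causes a mild septum positioning defect under her growth conditions. No warning about underestimation is needed. The conclusion applies to the allele, which may retain much of Pxl1's function. Her still images establish where septa end up, which is all that her claim requires, so she can go ahead and report it.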